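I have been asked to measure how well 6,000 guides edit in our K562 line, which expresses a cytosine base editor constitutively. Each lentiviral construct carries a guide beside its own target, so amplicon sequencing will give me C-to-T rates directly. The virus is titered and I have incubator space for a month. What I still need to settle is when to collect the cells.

My habit would be one late harvest, since edits are permanent, but that ignores which cells multiply. If active editor is costly, weakly editing cells can take over. From about three weeks, editing can fall and replicates diverge despite high coverage.

I will infect two independent replicates, harvest on days 10, 14 and 17, and also sample days 3, 6, 21 and 27, because that window rests on limited evidence. Across consecutive days with near-maximal editing and agreement between replicates and days, I will divide summed edited reads by summed total reads, per guide, position and replicate.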